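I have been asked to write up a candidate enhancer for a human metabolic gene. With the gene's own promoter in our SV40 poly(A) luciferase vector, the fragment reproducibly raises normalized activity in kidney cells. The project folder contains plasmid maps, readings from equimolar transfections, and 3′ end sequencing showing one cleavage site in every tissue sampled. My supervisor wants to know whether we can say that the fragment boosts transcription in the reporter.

Could the vector be misleading me? That worry applies to genes with alternative 3′UTRs, where an enhancer may improve cleavage at a weak proximal site and the efficient SV40 site masks the benefit. This gene has a single 3′ end, so there is no alternative proximal site to test, and the increase is already visible. The standard assay is enough. I will divide normalized activity with the fragment by activity without it, give the uncertainty across independent transfections, and describe the result as transcriptional enhancement in the reporter.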